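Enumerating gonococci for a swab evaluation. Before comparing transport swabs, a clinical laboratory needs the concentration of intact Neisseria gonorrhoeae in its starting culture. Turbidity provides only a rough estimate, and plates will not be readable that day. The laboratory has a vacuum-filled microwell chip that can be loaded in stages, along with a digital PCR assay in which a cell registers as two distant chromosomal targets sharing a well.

The natural first attempt is to prepare the reaction, add the bacteria last, and load quickly. However, the reagents themselves can lyse gonococci, and speed only trims the time available for damage. Targets released in the tube can separate, so cells go uncounted.

Change the order instead. Draw in cells diluted in PCR-compatible growth medium, leaving the wells mostly unfilled. Introduce concentrated PCR mix next, and oil immediately afterwards. Reagent-induced lysis then occurs where each cell's targets are already trapped together. How far this outperforms brisk premixing remains uncertain, so test both on one culture.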